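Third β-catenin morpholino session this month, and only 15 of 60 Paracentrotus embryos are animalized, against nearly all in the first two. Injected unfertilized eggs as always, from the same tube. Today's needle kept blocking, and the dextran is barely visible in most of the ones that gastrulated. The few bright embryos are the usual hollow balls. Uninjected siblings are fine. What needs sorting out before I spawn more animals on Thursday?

Sort out the needle blocking, because this looks like underdosing. Faint embryos gastrulating and bright ones animalizing is what you'd expect from a working morpholino that only reached some eggs in sufficient quantity. I'd check these in order.

1. Particles in the mix are the likeliest cause, since morpholino can come out of solution in cold storage and dextran can carry aggregates. Heat the stock at 65°C for 5 to 10 minutes, vortex, and make fresh mix with filtered dextran. Spin at full speed for 10 minutes, load from the top, and keep it at room temperature.

2. The tip may have been too fine or dried out. Pull several fresh needles with the settings from your good sessions, load just before use, and get the tip under seawater promptly. If one blocks, gently chip it against a scratch in the dish. Replace it if it blocks again, and recheck the bolus size after either change.

3. Egg material may be plugging the tip. Make sure the eggs are properly dejellied and rinsed, and keep enough positive pressure to prevent backflow.

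Before Thursday, test the fresh mix by firing 50 or so pulses into oil and checking that the drops stay the same size. Blocking without eggs points to the mix or needle, while blocking that starts only with eggs points to jelly or backflow.

On the day, check the first dozen under fluorescence before doing the rest. Sort out the bright embryos during early cleavage, before any phenotype shows, and use the same cutoff for your control injections. Record today's session as a delivery failure rather than pooling it with the other two.

If bright embryos start gastrulating too, check the stock concentration by absorbance at 265 nm in 0.1 M HCl, and switch to a fresh aliquot if it's low. Nothing so far calls for reordering or raising the concentration.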